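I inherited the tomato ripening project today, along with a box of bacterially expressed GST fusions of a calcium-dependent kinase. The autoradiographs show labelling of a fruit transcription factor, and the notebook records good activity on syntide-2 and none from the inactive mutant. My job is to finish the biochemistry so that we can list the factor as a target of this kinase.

I notice that every tube contains the same tag. A GST preparation can label an extra protein while behaving perfectly on its standard substrate, so syntide-2 only tells me that the enzyme works. The mutant would lose tag-enabled labelling too, and finding papers that used this fusion would settle nothing.

What I need most is one batch split into cleaved and mock-treated halves. I'll remove protease and free GST, check the protein on a gel, and make a His-tagged version as well. Each goes onto both substrates with molarity, timing and detection matched. Within the linear range, I'll subtract blanks and divide factor signal by syntide-2 signal.

A steady ratio lets me claim direct phosphorylation in vitro, though nothing yet about fruit. Losing only the factor band means that the detectable activity depends on the tagged preparation. Losing both suggests I damaged the enzyme.

The precedent is just one kinase, so I shouldn't assume the worst. For now, my entry will say that the fusion preparation labels the factor and that tag independence is untested.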